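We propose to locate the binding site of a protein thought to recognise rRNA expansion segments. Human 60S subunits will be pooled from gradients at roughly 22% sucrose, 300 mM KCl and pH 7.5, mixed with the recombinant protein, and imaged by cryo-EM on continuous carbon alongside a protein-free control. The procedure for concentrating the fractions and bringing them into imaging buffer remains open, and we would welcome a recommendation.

Review: The undecided step determines which parts of the purification medium get discarded. It is tempting to discard whatever weakens the signal, but a specimen may depend on that same material to survive handling. Its outermost features then have most to lose, since they meet every surface first.

Your proposed site is just such a feature. Removing sucrose improves contrast, yet free 60S subunits can then aggregate or lose peripheral rRNA order, even on carbon and with a core resolved to 2 Å. Protection at the filter membrane or air–water interface is the suggested reason. A protein attached to a disordered segment would average away, and you could conclude that it has no defined site. Your control would share the damage.

Please specify about 12% sucrose during concentration and 1.2% on the grid. One sixfold dilution into buffer with 10% sucrose and 60 mM KCl will bring your pool to 12% and 100 mM. Concentrate to about 2 µM without further washes, then dilute tenfold before plunging, counting the added protein in that volume. The optimum is not established, so allow for a small screen. Should the candidate segments be missing, repeat with more sucrose before drawing any conclusion about binding.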